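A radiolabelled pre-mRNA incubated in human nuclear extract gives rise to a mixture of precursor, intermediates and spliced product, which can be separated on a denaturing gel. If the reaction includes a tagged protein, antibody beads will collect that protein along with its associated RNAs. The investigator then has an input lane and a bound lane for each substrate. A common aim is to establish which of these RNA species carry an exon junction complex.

Include 1% Empigen BB during binding and every wash in one half of each pulldown. No crosslinking is needed. Once eIF4A3 has closed on RNA with ATP and been locked by MAGOH–Y14, the assembly withstands this detergent. Even Y14, which holds RNA indirectly, therefore recovers spliced mRNA. Mild buffer alone can exaggerate deposition because it also preserves a looser association of eIF4A3 with splicing complexes, probably through spliceosomal proteins.

Prepare four substrates: a normal pre-mRNA, a 3′ splice-site mutant that stalls before exon ligation, and a version of each with a first exon of about 15 nucleotides. The shortened exons lack the deposition site, which lies 20–24 nucleotides upstream of the junction. Include intronless RNA and tag-only controls.

Splice for about two hours in nuclear extract supplemented with extract from mammalian cells expressing FLAG-eIF4A3 or FLAG-Y14. The bait must be present during splicing, since these subunits barely exchange afterwards.

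Divide each reaction. Immunoprecipitate one half in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate, and the other in the same buffer plus Empigen. After proteinase K digestion and extraction, run the RNA beside about 12% of the input. For each band, recovery = [(bound − tag-only background) ÷ input] × input fraction loaded.

Both baits should retain spliced and stalled RNAs with full first exons in either buffer, because the clamp forms before ligation. Short-exon stalled RNA should appear only with eIF4A3 in mild buffer, which indicates recruitment without deposition. Short-exon spliced mRNA and intronless RNA should remain near background.

This pattern rests on qualitative evidence from one substrate family in human extracts, so compare the halves to determine your own losses. Resistance demonstrates stable assembly without proving direct RNA contact. Mutant baits and later-joining factors, including BTZ and UPF3b, require separate testing.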